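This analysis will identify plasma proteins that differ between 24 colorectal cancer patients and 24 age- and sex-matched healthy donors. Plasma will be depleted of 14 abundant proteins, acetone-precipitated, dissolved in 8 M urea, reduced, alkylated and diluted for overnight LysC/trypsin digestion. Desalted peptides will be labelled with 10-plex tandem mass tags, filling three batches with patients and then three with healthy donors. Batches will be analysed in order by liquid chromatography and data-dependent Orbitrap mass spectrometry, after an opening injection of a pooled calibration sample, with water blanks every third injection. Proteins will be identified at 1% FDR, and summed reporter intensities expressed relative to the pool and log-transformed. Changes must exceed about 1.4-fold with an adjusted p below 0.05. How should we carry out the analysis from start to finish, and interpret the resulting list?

No TMT batch contains both patients and donors, and the pool is injected separately instead of occupying a channel in each batch. Would preparation differences or instrument drift matter here? Random variation between samples mainly costs power, and samples within a batch share the same run. Between batches, however, reporter intensities depend on labelling, peptide selection and sampling across each elution peak, and can easily differ by more than 1.4-fold. Because all patients run first, drift also tracks diagnosis. One opening pool injection cannot correct this, blanks only reveal carryover, and statistical batch correction would remove disease effects too. The resulting list could not be attributed to cancer.

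We should therefore change the layout before labelling. Each of six batches will contain four patients, their four matched donors and two pooled references, with preparation order and channels randomised. We will normalise loading, calculate log ratios to the within-batch pool, fit a model including matched pair, and apply Benjamini-Hochberg correction. Proteins passing both thresholds will then be candidates for validation in an independent cohort.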